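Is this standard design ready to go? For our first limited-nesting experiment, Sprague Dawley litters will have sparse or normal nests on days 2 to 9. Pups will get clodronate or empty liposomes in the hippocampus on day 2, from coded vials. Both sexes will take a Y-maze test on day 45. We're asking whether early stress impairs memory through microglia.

**Best answer:** Notice that you never observe your stressor unaccompanied. When a background treatment acts on the same cells as the factor being tested, harm may arise only from the pair. Destroying those cells would prevent it either way, so a rescue can't distinguish the explanations.

Your background is surgery plus empty liposomes, which can change microglia in two-day-old rats. Their interaction with stress is still hypothetical, but you could end up blaming sparse nests for a deficit that needs the injection too.

Before starting, add saline-injected and uninjected pups to both nest conditions. Saline versus uninjected isolates the procedure, and empty liposomes versus saline isolates the vehicle. Work out the stress effect for each treatment and sex, and compare them with interaction contrasts and confidence intervals. The pattern that supports your claim is a deficit of similar size in all three controls and a smaller one with clodronate.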